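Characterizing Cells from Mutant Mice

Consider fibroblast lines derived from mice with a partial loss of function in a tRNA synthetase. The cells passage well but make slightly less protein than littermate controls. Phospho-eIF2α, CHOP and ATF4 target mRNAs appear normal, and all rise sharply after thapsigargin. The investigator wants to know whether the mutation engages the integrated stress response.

Weak, persistent activation can escape these markers, and thapsigargin validates them only for large responses. Measure ATF4 translation instead. Introduce a red reporter preceded by ATF4's two upstream open reading frames, with GFP under a second copy of the promoter. On four days, determine median per-cell red/GFP by flow cytometry and divide by the same-day vehicle-treated wild-type value. Activation is supported when independent lines consistently exceed 1 and both the inhibitor ISRIB and wild-type synthetase reverse the increase. Validation is sparse, so titrate ISRIB and inspect each color separately.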